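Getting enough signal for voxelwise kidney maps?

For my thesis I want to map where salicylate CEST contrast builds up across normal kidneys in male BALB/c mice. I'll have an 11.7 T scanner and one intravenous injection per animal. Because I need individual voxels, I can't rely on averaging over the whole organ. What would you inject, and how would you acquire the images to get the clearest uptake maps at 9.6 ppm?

Most people would reach for sodium salicylate, but that gives up about two thirds of the contrast you could have. Inject 100 µL of 300 mM aspirin DL-lysine and you get approximately triple the kidney signal for the same number of moles. Aspirin does have to become salicylate before you can see it. Even so, the curve rises sooner and tops out in the same 30–40 minute window.

Take an unsaturated image, S0, and some pre-injection pairs at ±9.6 ppm. Keep collecting pairs for about 70 minutes after dosing, using 6 µT for 3 seconds per image. In each voxel, compute [S(−9.6) − S(+9.6)]/S0 and subtract its pre-injection mean. A moving average of around 20 images reduces noise, though it can conceal short lags between regions. Check that nearby muscle stays flat as the kidneys brighten.

You'll be giving about 240 mg/kg of aspirin, and it isn't clear how well mice handle that much, so look for signs of toxicity. If you change the dose, compare the formulations directly. At this one, make your maps with aspirin DL-lysine.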